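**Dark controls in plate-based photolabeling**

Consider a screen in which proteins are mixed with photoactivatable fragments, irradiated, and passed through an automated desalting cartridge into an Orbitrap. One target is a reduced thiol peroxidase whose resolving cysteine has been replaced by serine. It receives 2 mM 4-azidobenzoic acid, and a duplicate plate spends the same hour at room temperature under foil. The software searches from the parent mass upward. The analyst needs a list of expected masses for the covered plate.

A spectrum from an unirradiated sample still records any reaction that needs no light. A reactive thiol can attack a millimolar aryl azide within an hour, expelling nitrogen and forming a sulfenamide. Listing only the parent could therefore miss real modification.

Enter three species relative to the reduced protein:

1. Unmodified protein lies at 0 Da and need not dominate.
2. The sulfenamide lies at the average azide mass minus 28.01 Da, here 163.14 − 28.01 = +135.13 Da.
3. Sulfur loss lies at −32.06 Da, distinct from dehydroalanine at −34.08 Da.

Extend the search below the parent, or the third species will be invisible. Photoinsertion also releases nitrogen, so a +135 Da peak after irradiation does not by itself prove photolabeling.

Include vehicle-only and thiol-blocked wells, which should lack both products. Then soften the source conditions. If sulfur loss falls while the adduct rises, fragmentation is likely and the adduct alone understates modification. Direct evidence covers only one unusually reactive cysteine and an azidocoumarin, so measure the extent for this fragment with a time course.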